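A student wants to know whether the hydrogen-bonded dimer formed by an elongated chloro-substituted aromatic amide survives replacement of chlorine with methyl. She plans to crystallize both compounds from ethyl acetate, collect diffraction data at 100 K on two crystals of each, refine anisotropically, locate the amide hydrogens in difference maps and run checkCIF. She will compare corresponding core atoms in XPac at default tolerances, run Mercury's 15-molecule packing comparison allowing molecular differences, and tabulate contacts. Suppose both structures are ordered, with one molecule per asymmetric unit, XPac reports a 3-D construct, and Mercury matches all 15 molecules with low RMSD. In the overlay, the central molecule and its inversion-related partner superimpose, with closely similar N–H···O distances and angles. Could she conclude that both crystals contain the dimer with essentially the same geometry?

The claim is a narrow one, about one hydrogen-bonded pair in two measured crystals, so I want to see whether any step could create a false match. Ethyl acetate accepts hydrogen bonds as well as dissolving the compounds, so it could compete for the amide N–H or enter the lattice. But included solvent should show in these ordered structures, and the observed N–H···O contacts join inversion-related amide molecules. The solvent might also favour one polymorph, although that would not change what these crystals contain.

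Cooling to 100 K contracts the lattice and can trigger a phase transition. Both compounds are measured at the same temperature, however, so the comparison is fair. X-rays also make N–H bonds look short, and chlorine scatters strongly enough to make me consider whether the hydrogens could be obscured. Chlorine rarely prevents their location in good low-temperature data, the shortening affects both structures alike, and the N···O separations do not depend on hydrogen placement.

The software deserves a closer look. Selecting core atoms and allowing molecular differences deliberately hides the distinction between chlorine and methyl, which is appropriate when the question concerns the shared framework. Could elongated molecules give a misleading match because a 15-molecule cluster samples mostly side-by-side neighbours and misses a difference at their ends? That could matter for a claim of identical packing throughout, although the three-dimensional XPac construct argues against it. It cannot undo the dimer comparison, because she has seen the relevant partner superimpose and checked the hydrogen-bond distances and angles directly. With one ordered molecule per asymmetric unit, there is no second independent molecule whose different pairing could have been overlooked.

I would go ahead as planned. The risk of a spurious match looks very small, and I am confident she can conclude that both crystals, as grown from ethyl acetate and measured at 100 K, contain the hydrogen-bonded dimer with essentially the same geometry.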